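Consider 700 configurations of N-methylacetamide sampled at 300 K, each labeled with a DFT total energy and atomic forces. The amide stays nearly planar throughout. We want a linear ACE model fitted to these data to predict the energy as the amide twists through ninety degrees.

Fix the one-body terms to ground-spin-state isolated-atom energies, computed with identical DFT settings, and fit without an intercept.

To see why, write each label as E = ΣE_atom + E_bind. The model is E = ΣE_one-body + V, with V vanishing for separated atoms. Matching that limit gives V = E_bind, a deep well.

Mean-centering instead demands V ≈ 0 both in the data and at separation. Test errors shrink slightly, but the twist can now run downhill. The well's protective role is plausible rather than proven, so confirm the barrier with DFT.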